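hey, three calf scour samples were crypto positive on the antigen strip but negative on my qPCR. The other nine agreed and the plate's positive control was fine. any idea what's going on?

My first bet is inhibition in those three extracts. Scour can be rich in milk fat and bile, and the plate's positive control won't reveal that. Rerun them neat and at 1:10, alongside wells of each extract spiked with control DNA and the same spike in water.

1. If dilution brings them up, or the spike runs over two cycles late, it's inhibition. Re-extract from less feces, spinning the lysate cold and avoiding any fat layer. BSA at 0.4 µg/µL in the PCR also helps.

2. If the spike is on time, suspect poor recovery, since oocysts are hard to crack. Mix the sample well and re-extract with bead beating or five cycles of hard freezing and thawing, including a known positive stool.

3. The strips could be false positives, especially if the lines were faint or read late. Repeat them with a timer.

4. If your assay only targets C. parvum, it could miss C. bovis or C. ryanae, though these are less likely in young scouring calves. A genus-wide 18S PCR covers them.

The best tiebreaker is a modified Ziehl-Neelsen smear or immunofluorescence. Calves scouring from crypto usually shed heavily, so plentiful oocysts point to your extraction or PCR, while none points to the strip. Treat the three as infectious meanwhile, including to people.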